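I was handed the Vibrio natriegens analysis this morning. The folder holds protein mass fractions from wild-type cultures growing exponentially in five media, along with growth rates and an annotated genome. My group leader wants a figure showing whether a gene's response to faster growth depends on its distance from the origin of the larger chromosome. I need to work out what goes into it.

I could have five-point slopes by lunch, but I would not trust their signs. They would reflect our errors and our five media, and a weak positional pattern could vanish or turn around. A small p-value would not rule that out.

Most of my effort should therefore go into finding more data. I want every wild-type, steady-state series with growth rates differing at least twofold, whether from flasks or continuous culture. Ribosome profiling can count if synthesis is close enough for our purpose. My target is dozens of conditions.

I will match everything to our reference genome and turn mass fractions into copy fractions by dividing by molecular weight and renormalizing. A gene stays in a series if it appears in half the conditions or more. I will add a pseudocount near the detection floor, about 10⁻⁸, then repeat with zeros as missing to see whether they are steering the fits.

One big regression would confuse laboratory offsets with growth, so each series gets its own fit of ln(fraction) on growth rate, with no fewer than three conditions. From the slopes k and standard errors SE, I will compute Σ(k/SE²)/Σ(1/SE²) for genes in a majority of series. I must check whether some short series grabs the weight by accident.

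How will I know that I have enough? I will tabulate sign agreement and each series' trend, then rebuild the consensus from about 100 random draws of conditions at each of several sizes. If the plotted correlation with position is still growing in magnitude at the end, I will call it a probable underestimate.

I do not know how much extra conditions will help in this species, and if ours is the only usable series, the figure stays tentative. The legend should also say that the values average over environments, since conflicting slopes might reflect real regulation.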